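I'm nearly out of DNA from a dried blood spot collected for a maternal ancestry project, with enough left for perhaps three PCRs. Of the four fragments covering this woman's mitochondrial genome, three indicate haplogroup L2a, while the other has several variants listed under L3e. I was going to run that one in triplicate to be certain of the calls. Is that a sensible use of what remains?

Split those reactions between the two sides. Your pattern suggests a tube swap, and although L3e is the likelier intruder, it might be her only authentic fragment. Three matching repeats would then leave you trusting a mostly foreign genome.

Using the blood-spot DNA, amplify the full L3e fragment once and one L2a fragment containing distinguishing sites once. Save the third reaction. If both read L2a, substitute the entire new fragment. If both read L3e, her genome needs complete resequencing, so request more material. Continued disagreement calls for checking contamination and nuclear copies.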